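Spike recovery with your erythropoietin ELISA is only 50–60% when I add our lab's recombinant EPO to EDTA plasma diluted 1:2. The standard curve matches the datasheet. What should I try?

The likeliest cause is plasma suppressing the signal at 1:2, although your EPO may also read low against the kit standard. To separate these, put the same spike into kit diluent and into plasma at 1:2, 1:4 and 1:8, with unspiked controls. Repeat with the kit standard as the spike.

- If both recover in diluent but read low in plasma, it is the matrix. Use the lowest dilution giving 80 to 120% recovery.
- If your EPO also reads 50 to 60% in diluent, it is the spike. Check the conversion from mass to IU and try a fresh aliquot diluted with 0.1% BSA to limit adsorption. Glycosylation can also alter recognition, so calculate recovery against the measured diluent spike.
- If dilution barely helps in plasma, compare serum from the same donor and check that EDTA plasma is a validated sample type. Underfilled tubes give higher EDTA concentrations.

Aim for the middle of the curve, keep the spike below 5% of the volume, and subtract endogenous EPO.

Normal EPO is only about 4 to 25 mIU/mL, so further dilution could push real samples below the quantifiable range. In that case, stay at 1:2 and prepare the standards in equally diluted low-EPO pooled plasma, correcting for its background.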